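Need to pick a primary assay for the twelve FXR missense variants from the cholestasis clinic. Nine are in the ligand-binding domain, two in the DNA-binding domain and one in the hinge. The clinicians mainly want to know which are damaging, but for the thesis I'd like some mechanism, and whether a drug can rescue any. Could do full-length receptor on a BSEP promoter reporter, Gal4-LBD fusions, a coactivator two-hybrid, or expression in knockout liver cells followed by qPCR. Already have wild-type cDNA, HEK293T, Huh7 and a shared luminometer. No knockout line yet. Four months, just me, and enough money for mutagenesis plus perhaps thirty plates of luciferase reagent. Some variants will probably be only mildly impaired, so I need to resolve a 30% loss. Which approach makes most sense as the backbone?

I'd use full-length FXR on the BSEP promoter reporter. It covers all twelve variants and lets you test drug rescue. Gal4-LBD and LBD two-hybrid assays miss the DNA-binding variants, and making a knockout could consume most of your four months.

Use HEK293T, which has little endogenous FXR to mask a mild loss. Check your isoform first, since FXRα2 activates BSEP better than α1.

1. Spend month one making and sequencing the variants, and use about four plates for optimisation. Per 96-well, start with 50 ng reporter, 5 ng FXR, 5 ng RXRα and 5 ng Renilla, plus carrier to 100 ng. Titrate FXR and stay well below the plateau, because excess receptor hides mild defects. Check that you can detect 30% less wild-type plasmid.

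2. Use about twelve plates to classify variants with vehicle, 50 µM CDCA and 1 µM obeticholic acid for 24 hours in stripped serum. Run triplicates in five or six independent transfections, with wild type and empty vector on every plate. Use two DNA preps per construct, since prep quality alone can mimic a 30% loss. Report percentage of wild type with confidence intervals, counting each transfection as one replicate.

3. Run westerns alongside to separate low abundance from poor function.

4. Spend eight plates on obeticholic acid dose responses for impaired variants. A right shift with a preserved maximum suggests rescue is possible, whereas a low ceiling suggests partial rescue at best.

5. Keep six plates for repeats and mechanism. An SRC-1 two-hybrid suits impaired LBD variants, while nuclear localisation and a gel shift suit the DNA-binding and hinge variants. Pilot the wild-type two-hybrid with and without about 5 ng unfused RXRα, since recruitment to FXR can be weak or absent without its partner, even though Gal4 supplies the DNA binding.

If time remains, confirm two or three by BSEP and SHP qPCR in transfected Huh7, which is also your fallback host if reporter induction is weak. Tell the clinicians that a normal result does not exclude a splicing defect, which cDNA cannot reveal.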